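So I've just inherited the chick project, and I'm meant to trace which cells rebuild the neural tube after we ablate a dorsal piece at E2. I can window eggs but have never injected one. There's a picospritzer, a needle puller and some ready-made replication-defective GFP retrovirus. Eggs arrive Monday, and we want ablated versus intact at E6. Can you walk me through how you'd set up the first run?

Treat Monday as a pilot, and label before ablating so you trace existing tube cells. First check the viral envelope, because VSV-G works in chick but mouse ecotropic virus won't.

1. Incubate about four dozen eggs on their sides at 38°C, humidified, to HH10 to 12 (roughly 40 to 48 hours).
2. Break pulled needles to 10 to 15 µm. Start around 10 psi and 10 to 20 ms, and practice on ten eggs with 0.05% Fast Green. Good injections stay inside the lumen.
3. Fill the lumen with virus plus dye, ideally at 10^8 infectious units/mL or more, under your approved containment.
4. Reincubate for about three hours, then remove the dorsal third over a recorded three or four somite lengths with a glass needle. Leave half the injected embryos intact.
5. Add Ringer's with antibiotics and seal tightly, since drying is a major killer. Allow for losing half.
6. Fix a few immediately to verify the cut. At E6, fix the rest, section and stain for GFP.

GFP in the repair supports a neural tube origin, but lumen filling won't tell you which region supplied it. For that, or if viral labeling is poor, put small spots of fixable CM-DiI ventral, rostral or caudal to the wound in separate embryos and look after 24 to 48 hours.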